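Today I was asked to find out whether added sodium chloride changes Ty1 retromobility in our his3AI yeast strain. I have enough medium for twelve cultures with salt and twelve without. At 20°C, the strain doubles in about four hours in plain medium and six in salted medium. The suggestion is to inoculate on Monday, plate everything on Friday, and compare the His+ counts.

By Friday my controls would be stationary, with the salted cultures well behind them. Early stationary phase can cut apparent rates by something like sixfold, enough to invent or hide a salt effect. Waiting for both to saturate could also conceal a real difference.

I will match doublings instead. From 30°C starters, I will inoculate at 5,000 cells/mL and grow at 20°C to 10⁷ cells/mL, provided pilot curves show that both conditions are still exponential there. That gives g = log2(10⁷/5,000), or about eleven. Using lag + g × doubling time, I expect harvests at 44 and 66 hours plus lag, though measured density decides.

Each set goes straight onto histidine-free and rich plates. I cannot keep the controls growing at 30°C while I wait, because further doublings lower the His+ fraction.

I will calculate His+ cells per viable cell and report apparent rates with phase and doublings. I do not know how strong the phase effect is in our background, so I will repeat at a second density.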